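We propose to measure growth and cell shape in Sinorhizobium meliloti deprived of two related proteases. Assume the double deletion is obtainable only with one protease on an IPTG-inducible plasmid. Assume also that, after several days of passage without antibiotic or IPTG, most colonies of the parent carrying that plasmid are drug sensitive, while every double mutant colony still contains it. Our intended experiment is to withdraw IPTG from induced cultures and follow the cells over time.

Choice of design. Needing a plasmid to build a strain does not by itself justify depletion. The Δhnox ΔnosP mutant of Vibrio cholerae O395 has that history and grows well after curing, so it can be studied as a null. Our case includes a further fact: under the same passage conditions, the parent sheds the plasmid and the mutant keeps it. The vector can therefore be lost, but passage provides no null to assay. Depletion is appropriate whatever the reason for retention.

Cultures. We will find the lowest IPTG concentration that supports normal growth, which limits the excess protease to be cleared. At least three independent cultures will be grown to exponential phase, washed twice, and divided between medium with and without IPTG. Antibiotic will be the same in both arms. The plasmid-bearing parent will receive identical treatment, and all cultures will be diluted as necessary to stay out of stationary phase.

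Measurements. At the split and about once per doubling, we will record optical density, photograph cells and collect protein. Viable counts will be made on plates containing IPTG, so that depleted cells that are still alive can form colonies. Residual protease will be quantified by immunoblot against a dilution series of the starting sample. We will also sequence the mutant and report its complete genotype.

Analysis. The primary comparison will be growth rate with and without inducer, paired by starting culture. Cell length and width will be summarized per culture, and each outcome will be plotted against both time and remaining protease. The parent will reveal any effects of washing or IPTG itself.

Interpretation. Because the mutant persists through uninduced passage, basal expression may sustain some growth. We will therefore report every phenotype with its measured protein level or detection limit. On that basis, we will carry out the IPTG withdrawal as planned.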